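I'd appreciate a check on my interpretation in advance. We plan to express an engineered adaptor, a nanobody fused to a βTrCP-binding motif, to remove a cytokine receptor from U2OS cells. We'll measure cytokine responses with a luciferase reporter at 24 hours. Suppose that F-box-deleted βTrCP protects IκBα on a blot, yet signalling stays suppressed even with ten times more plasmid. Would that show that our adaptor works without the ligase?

Between your control and your test, both the substrate and the measurement change. A decoy that preserves the amount of one protein hasn't been shown to restore the activity of another. Even a protein spared from degradation may remain somewhere it cannot function, and more decoy need not help.

So the IκBα band can't turn a flat luciferase result into evidence of independence. Your nanobody might simply obstruct the receptor, but you could also end up redesigning an adaptor that works exactly as intended. With a natural adaptor, HIV-1 Vpu, F-box-deleted βTrCP can leave a ligase-dependent inhibition untouched at every tested dose while rescuing a second target. That behaviour is unexplained and thinly documented, so for your fusion it is a possibility that needs checking.

Generate cells lacking both βTrCP1 and βTrCP2, and verify them by sequencing. From these, derive one line expressing each paralog, as you can't assume that your fusion uses them equally. Measure surface and total receptor along with signalling, and express each as the value without adaptor over the value with it, separately for each line. If the ligase is necessary, those ratios should sink toward one in the knockout and rebound with the paralog that matters.

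Test a fusion with a disabled binding motif in the same panel. Suppression that both versions retain in the knockout would point to action without βTrCP. Any extra suppression by the intact version should disappear there and reappear with add-back. If it lingers, check whether altering the motif also removed binding to something else.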